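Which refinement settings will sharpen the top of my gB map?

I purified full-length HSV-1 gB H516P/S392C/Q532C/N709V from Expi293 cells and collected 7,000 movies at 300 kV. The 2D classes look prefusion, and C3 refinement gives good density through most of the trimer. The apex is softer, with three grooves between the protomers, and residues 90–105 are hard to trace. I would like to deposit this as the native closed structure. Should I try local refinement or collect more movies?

Neither will give you the closed structure, because that construct adopts the open, primed state despite its prefusion label. Your grooves and weak tethering-helix density fit that state. Look for splayed central helices with a kink near residue 511 to confirm it.

Closed gB has straight central helices, as postfusion gB does, so H516P probably works against both. Q532C is also poorly placed, since it lies down the helix where the 392 loop travels during opening.

Revert all four mutations. Express residues 31–904 with a signal peptide and an N-terminal tag, and solubilize with DDM/CHS at pH 8. You can expect around 80% closed trimers. That figure is not widely established, so run 3D classification on the prefusion-like particles and count for yourself. Refine the class with a sealed apex and straight, bundled helices.

Should you later want an entirely closed sample, use S392C/A527C alone and check it against your wild-type map, because it distorts the 392 loop. Your present map is still worth depositing as primed gB.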